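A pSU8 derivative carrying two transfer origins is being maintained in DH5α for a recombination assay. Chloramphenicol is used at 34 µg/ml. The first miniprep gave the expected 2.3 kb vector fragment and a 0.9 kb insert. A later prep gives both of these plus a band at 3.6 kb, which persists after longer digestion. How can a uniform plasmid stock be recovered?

Most people would restreak on more antibiotic, but the arithmetic argues against it. Singly cut plasmid would measure 3.2 kb, and a deletion would shorten something. An unchanged insert with 3.6 − 2.3 = 1.3 kb of additional backbone suggests IS10, which DH5α can harbour despite its listed genotype.

Now consider how that band becomes visible. The element occasionally lands between cat and its promoter, where it probably increases resistance in cells struggling with their insert. Chloramphenicol enriches those cells at each passage, producing two backbone bands. More drug should therefore speed the takeover.

It follows that selection must be mild from the beginning. Retransform the first prep, use about 10 µg/ml in both agar and broth, and passage sparingly. Go higher only if untransformed DH5α grows. Screen with enzymes that leave IS10 uncut, and verify the diagnosis by amplifying and sequencing the cat promoter region, looking for IS10 with a 9 bp target duplication.

Few dose comparisons exist. To test yours, dilute cultures 1:1000 daily for six days at 10 and 40 µg/ml, comparing daily digests with the first prep and a stable plasmid.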